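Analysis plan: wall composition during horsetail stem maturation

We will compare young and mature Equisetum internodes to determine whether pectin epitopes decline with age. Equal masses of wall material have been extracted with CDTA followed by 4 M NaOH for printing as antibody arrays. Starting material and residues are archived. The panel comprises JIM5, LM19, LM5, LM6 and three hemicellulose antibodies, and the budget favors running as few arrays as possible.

The entire panel will be piloted on both extracts at both ages. Horsetail galactan and arabinan signals can peak in NaOH, and in spikemosses homogalacturonan does too. With CDTA alone, we could mistake reduced extractability for a decline in pectin. The horsetail evidence is tentative, so the pilot will decide the allocation.

JIM5 will be included on NaOH arrays because it can detect homogalacturonan despite alkaline ester removal. In some horsetail tissues, that signal may be about a fifth of the CDTA signal. LM19 will check for unesterified homogalacturonan that JIM5 misses.

For each antibody and age, we will calculate NaOH signal / (CDTA signal + NaOH signal) from unsaturated spots representing equal starting wall mass. Only consistently negligible combinations will be dropped. We will infer neither mass fractions nor native esterification from these values.

Unexpected signals must weaken with increasing doses of a polymer-specific enzyme, relative to buffer controls. Any claim of pectin scarcity will require sugar analysis of starting walls, both extracts and residues, supported by immunolabeled sections.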